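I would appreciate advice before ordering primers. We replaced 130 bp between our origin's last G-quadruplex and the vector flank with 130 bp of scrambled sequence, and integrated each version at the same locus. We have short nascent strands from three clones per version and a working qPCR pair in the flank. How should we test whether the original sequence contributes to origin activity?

Keep your working pair. Separate primers are needed when a deletion or insertion moves the amplicon relative to the G-quadruplex, because it then samples another part of the nascent strand peak. You exchanged 130 bp for 130 bp, so the distance is already matched.

Calibrate on each line's genomic DNA, normalise per copy to a strong endogenous origin in the same preparation, and check background about 5 kb away. Then compare the versions directly. A consistent drop across clones supports a role for that sequence in local initiation.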